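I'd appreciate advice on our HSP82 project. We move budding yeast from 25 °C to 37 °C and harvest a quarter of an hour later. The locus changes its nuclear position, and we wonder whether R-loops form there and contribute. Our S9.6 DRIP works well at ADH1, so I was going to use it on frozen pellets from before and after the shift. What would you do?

Grow fresh cultures for R-ChIP, the crosslinked immunoprecipitation of tagged RNase H1. DRIP can overlook hybrids at a newly activated gene, likely through loss during extraction, so a blank HSP82 result would settle nothing however good ADH1 looked. Direct support is narrow, so use your pellets for DRIP in parallel.

1. Withdraw doxycycline from tet-off FLAG-RNase H1 and empty-vector strains 16 hours before harvest. Heat half of each culture.
2. Fix before centrifuging, which matters most. Give 20 OD units 1% formaldehyde in 100 mM potassium phosphate, pH 7.5, for 10 minutes at their current temperature. Quench with 0.27 M glycine.
3. Lyse, sonicate, retain 2% as input and bind to anti-FLAG agarose overnight at 4 °C.
4. Wash, elute, undo the crosslinks and run qPCR. Percent input is roughly 2 × 2^(Ct_input − Ct_IP). Do not divide by ADH1.

Heated HSP82 should beat the unheated, intergenic and heated empty-vector values. Because binding is indirect evidence, also test whether repositioning strengthens in a hybrid-accumulating THO mutant and weakens with RNase H1 overexpression.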